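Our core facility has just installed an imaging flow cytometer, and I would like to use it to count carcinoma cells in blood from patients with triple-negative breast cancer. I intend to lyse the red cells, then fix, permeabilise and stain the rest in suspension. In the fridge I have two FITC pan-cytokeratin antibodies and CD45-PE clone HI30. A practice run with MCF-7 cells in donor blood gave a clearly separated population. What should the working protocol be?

I would change the antibodies first. MCF-7 cells have abundant cytokeratin, but your patients' cells may have little. With cells like that, two FITC conjugates could put as few as one in ten inside your gate. Recognising more isoforms does not guarantee a visible cell, so use unlabelled primaries that each recruit several bright secondaries.

1. Order the mouse IgG1 clones AE1, AE3 and CK3-6H5 without dye, together with Alexa Fluor 488 anti-mouse IgG1. Replace HI30 with CD45-PE 5B1, an IgG2a. Keeping HI30, which is IgG1, or buying a secondary against all mouse IgG would coat the white cells with green dye.
2. Make staining buffer from PBS, 1% BSA, 0.05% Tween 20 and Fc receptor block. Resuspend the fixed, permeabilised cells in it at room temperature.
3. Give the primaries 30 minutes at an initial 5 µg/mL, followed by three washes.
4. Stain for 20 minutes with secondary at 10 µg/mL, 5B1 at roughly 1:11 and DAPI at 0.5 µg/mL, followed by another three washes.
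5. Titrate and choose laser settings and gates with the dimmest relevant breast line, donor cells alone and a tube without cytokeratin primaries. Compensate with single-colour controls.
6. Gate DAPI-positive, cytokeratin-positive, CD45-negative events and inspect their images.
7. Prepare replicate tubes with approximately 10, 100 and 1,000 cells of each line. Recovery in per cent is 100 × detected / spiked, and counts should rise in proportion to input.
8. If too few return, split a sample between the old and new stains, and count cells before staining and after the washes. This shows whether they are faint or being lost during centrifugation.

The recipe has only narrow support, from cultured lines in microwells, so your spikes must establish its performance in suspension. Expect little change for MCF-7, better but incomplete detection of dim cells, and no detection of cells lacking cytokeratin.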